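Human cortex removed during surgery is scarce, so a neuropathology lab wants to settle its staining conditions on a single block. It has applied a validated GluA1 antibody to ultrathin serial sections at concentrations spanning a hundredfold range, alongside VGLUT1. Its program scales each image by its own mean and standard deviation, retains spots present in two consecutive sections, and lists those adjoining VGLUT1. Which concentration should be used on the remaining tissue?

Start with what produces the counts. Suppose a volume V holds S synaptic and E nonsynaptic sites that the antibody can label. At concentration c, let their chances of detection be a(c) and b(c), and let B background spots survive filtering. Then:

Synapse density D = aS/V.

Synaptic fraction F = aS/(aS + bE + B).

Looking for a peak in F assumes that unwanted binding dominates strong stains and B dominates weak ones. However, if B is small and both kinds of site fade together, then b ≈ a and F ≈ S/(S + E). Detection efficiency has canceled. If a falls fourfold, three quarters of the detected synapses disappear without changing F.

Only D retains a. The lab should therefore divide GluA1–VGLUT1 pairs by volume at each concentration, using one probability cutoff, and select a concentration that maintains D. Only a large improvement in F justifies a loss. F is better suited to ranking rival GluA1 antibodies.

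Normalization and size filtering might explain the cancellation, but that is untested. The supporting evidence is slight and comes from mice, so plot both curves for this block.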